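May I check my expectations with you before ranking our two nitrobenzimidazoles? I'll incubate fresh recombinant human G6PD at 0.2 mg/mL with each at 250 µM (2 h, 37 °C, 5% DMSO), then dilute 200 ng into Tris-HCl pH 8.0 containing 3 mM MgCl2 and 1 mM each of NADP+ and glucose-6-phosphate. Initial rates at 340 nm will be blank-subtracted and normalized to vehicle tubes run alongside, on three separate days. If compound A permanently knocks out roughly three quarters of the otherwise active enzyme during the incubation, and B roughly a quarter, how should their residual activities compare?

Let's start with what we measure: the slope at 340 nm reports NADPH formation, which at these nearly saturating substrate concentrations is proportional to active enzyme.

What else could change that slope? Nitrobenzimidazoles can absorb near 340 nm, and carried-over compound could inhibit reversibly. But 200 ng is just 1 µL of our incubation, so an assay of 0.2 to 1 mL contains only 0.25 to 1.25 µM compound. That adds roughly 0.01 absorbance units at most, as a constant offset. Reversible inhibition would need potency around a micromolar or better despite abundant substrate, which is unlikely for compounds that only partly inactivate at 250 µM over two hours.

Could the warm DMSO incubation itself damage the enzyme? Some loss is possible, but let's imagine both compounds were inert. If incubation cost us 20% of the activity, the vehicle tubes would lose that too, and both compounds would read 100%. With A working as you propose, we get 0.25 × 0.8 divided by 0.8, which is still 25%. Background loss would have to leave too little activity to measure, and that is unlikely for fresh enzyme at 0.2 mg/mL in 5% DMSO.

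Permanent inactivation survives dilution, so we should see about 25% residual activity for A and 75% for B. A leaves roughly one third as much activity as B and ranks as the stronger inactivator under these conditions.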